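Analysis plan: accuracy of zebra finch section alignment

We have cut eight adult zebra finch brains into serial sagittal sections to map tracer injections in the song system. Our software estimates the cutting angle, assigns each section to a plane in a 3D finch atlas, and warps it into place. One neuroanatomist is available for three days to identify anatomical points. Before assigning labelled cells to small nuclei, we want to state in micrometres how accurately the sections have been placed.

The distance between an expert's atlas point and her registered section mark, called target registration error (TRE), includes her own error. That can be several times the software's, and repeat marking would miss a consistently wrong choice of spot or section. We will therefore reserve annotation time for a simulated stack whose true mapping is known.

1. The anatomist will define about 20 landmarks spread throughout the atlas.
2. We will reslice the atlas at an oblique angle typical of our brains, at our section spacing, discarding partial end slices.
3. Each slice will receive a random rotation and shift, initially up to 2.5° and 10 pixels and adjusted to resemble our slides. We will add nonrigid warps from our real registrations, alter the contrast, and save every transform.
4. The software will register this stack with unchanged settings, including its angle and plane search.
5. The anatomist will mark the unregistered stack and three real brains, selecting sections herself, blind to transforms and results.

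Let G be the true section-to-atlas mapping, T the estimate, a an atlas landmark, s its true position on the nearest simulated section, and h her mark. After confirming that G(s) lies within half a section spacing of a, we will calculate these 3D distances and multiply by voxel size:

- Annotator error is |G(h) − a|.
- Algorithm error is |T(s) − G(s)|.
- Combined TRE is |T(h) − a|.

All three distributions will appear beside each marked bird's TRE, labelled as combined annotator and algorithm error. Real TRE close to annotator error will suggest that we cannot resolve smaller errors. Much larger values will prompt inspection of overlays for misregistration or ambiguous anatomy. We will not subtract the two, because the difference is noisy and the conditions differ.

Simulated algorithm error will be described as optimistic, since the stack has the atlas's anatomy, no tears, and warps our software can represent.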